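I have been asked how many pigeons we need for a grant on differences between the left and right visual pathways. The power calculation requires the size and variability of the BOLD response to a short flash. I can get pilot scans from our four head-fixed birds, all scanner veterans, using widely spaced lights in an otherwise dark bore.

Those veterans will probably snooze, so I could end up budgeting animals around an artificially small response. Dropping drowsy trials might leave little to estimate from. I'll request approval for a night without water, pair each flash with a free 0.2 ml sip, and return their drinkers afterward. Rigid fixation should make the motion trivial. To manage reward activity, I'll record jaw movements and take estimates from the primary visual entopallium. The gain is uncertain, so I'll watch their eyes. My sample size will apply only to similarly rewarded flashes.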